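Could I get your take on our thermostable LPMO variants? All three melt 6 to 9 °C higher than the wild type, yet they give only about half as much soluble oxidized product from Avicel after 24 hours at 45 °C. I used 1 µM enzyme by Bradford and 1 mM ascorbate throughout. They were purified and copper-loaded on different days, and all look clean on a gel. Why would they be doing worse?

My first suspicion is that the preparations differ in copper, so I wouldn't blame the mutations yet. With ascorbate alone, the reaction is usually limited by hydrogen peroxide production, which traces of free copper greatly accelerate. A wild type carrying a little excess copper can therefore look twice as good. Conversely, too much copper can inactivate the variants early, and incomplete loading leaves less working enzyme. None of this shows on a gel.

Reload all four side by side with a twofold excess of copper sulfate for 30 minutes, then desalt thoroughly and identically. Match concentrations by absorbance at 280 nm with each protein's calculated extinction coefficient, which is more dependable than Bradford. To check the old stocks quickly, compare how fast their protein-free ultrafiltrates consume ascorbate at 265 nm. ICP-MS will give you copper per protein if it is available.

Then repeat with samples at 1, 2, 4, 8 and 24 hours. If the gap disappears, it was the preparations. If the variants start well but stop early, the next likeliest cause is oxidative inactivation, which a higher melting point does not prevent. Weaker cellulose binding makes this worse, so measure unbound protein after incubation with Avicel and try a higher substrate loading. Recovery with fresh enzyme, but not with ascorbate alone, supports inactivation.

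If they are steadily slower, they may generate less peroxide themselves or have lost catalytic efficiency. Add about 25 µM peroxide every 30 minutes: catching up points to supply, while a persistent gap points to catalysis or binding. In that case, revert mutations nearest the copper site or binding face first. Also digest one set of stopped, whole reactions with LPMO-free cellulase, since the variants may leave more of their oxidized ends on the solid.

Before discarding any variant, compare them at a temperature where the wild type starts to fail. At 45 °C, their extra stability may offer no advantage.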